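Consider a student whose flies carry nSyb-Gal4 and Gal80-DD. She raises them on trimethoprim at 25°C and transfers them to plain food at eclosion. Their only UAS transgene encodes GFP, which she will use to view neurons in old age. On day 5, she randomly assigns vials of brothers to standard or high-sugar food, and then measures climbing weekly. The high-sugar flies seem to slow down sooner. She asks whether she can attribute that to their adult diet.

Compare the two climbing curves directly, treating each vial as a replicate. She can fit the usual repeated-measures model with diet, age and their interaction, and report the difference in decline with a confidence interval.

Now, when would that rearing history worry us? It would matter if Gal4 were driving a harmful hairpin that was supposed to stay silent until adulthood. At 25°C, Gal80-DD stabilized by trimethoprim holds nSyb-Gal4 back only in part, so such flies may emerge already impaired. We would then rear at 18°C on 1 mM drug, shift to plain food at 25°C at eclosion, and examine day-1 climbing and the hairpin's cellular effects.

But look at what Gal4 drives here. It drives GFP alone, so there is no knockdown to start early. Her treatment is sugar, and it began on day 5. Any early GFP expression or antibiotic exposure was shared by both groups before randomization. She has no reason to spend three weeks rearing new flies in the cold. If the curves differ, she can credit the adult diet.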